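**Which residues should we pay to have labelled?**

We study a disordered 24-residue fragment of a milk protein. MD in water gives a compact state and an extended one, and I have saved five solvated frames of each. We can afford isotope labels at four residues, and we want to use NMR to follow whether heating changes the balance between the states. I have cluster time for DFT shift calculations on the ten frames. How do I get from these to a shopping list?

**Best answer**

The usual approach is to keep each frame's nearest waters in the DFT calculation, but that can hide the very sites you want. Each frame freezes a different water arrangement, which the spectrometer would average out. With five frames per state, the resulting scatter can erase most of the distinction between conformations. Use continuum solvent alone. Amide proton shifts will come out too low, but an offset shared by both states cancels.

1. Check that each set contains a representative frame and its four closest matches, within about 2 Å RMSD.
2. Relax each peptide with PM7 inside its frozen first water shell, then delete the waters.
3. Run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei than DFT but tend to separate states at least as well.
4. Calculate GIAO shieldings with ωB97X-D3/cc-pVDZ in COSMO (ε = 78.4). If necessary, treat each residue in a capped fragment containing all residues within 4 Å.
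5. Convert with δ = σ(reference) − σ + δ(reference).
6. Calculate S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the standard deviation within a state. Do this for every nucleus, since atom type is a poor guide.
7. Keep nuclei with S above 3.29, and expect most to fail.

Buy labels for the four residues whose carbons or nitrogens pass by the most methods. Be wary of amides that trade a water hydrogen bond for an internal one, because their continuum error may not cancel.

The evidence for this recipe is narrow, other labs report mixed results, and cleaner separation does not prove accuracy. Before ordering, repeat a few residues with waters retained, and compare the numerator and denominator of S to see whether water mainly adds scatter in your peptide.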